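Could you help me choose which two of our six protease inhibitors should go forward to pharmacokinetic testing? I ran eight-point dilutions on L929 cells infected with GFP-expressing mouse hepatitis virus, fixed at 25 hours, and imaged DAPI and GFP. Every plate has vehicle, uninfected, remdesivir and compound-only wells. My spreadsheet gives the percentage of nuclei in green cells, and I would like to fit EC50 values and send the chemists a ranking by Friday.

Your ranking needs another pass through the images first. Dying cells rapidly lose GFP, so by 25 hours some syncytia may be attached but dark. Your spreadsheet calls their nuclei uninfected. Vehicle wells are probably affected most, which could shift every curve by an amount you cannot yet know.

1. Segment nuclei from DAPI, keeping large clumps.
2. Merge closely spaced nuclei and call large clusters syncytia, regardless of GFP. Choose cutoffs that recover hand-marked examples but find almost none in equally dense uninfected wells.
3. Tabulate nuclear count, GFP area, syncytium count and cluster area per imaged area.
4. Score the fraction of nuclei in a GFP region or a syncytium, counting each once, and check the masks by eye.
5. Calculate inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using same-plate control means, and then fit your curves.

Favour compounds that reduce both GFP and syncytia while preserving cell number, as remdesivir should. Check the compound-only wells for toxicity and clumping before you send the ranking.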